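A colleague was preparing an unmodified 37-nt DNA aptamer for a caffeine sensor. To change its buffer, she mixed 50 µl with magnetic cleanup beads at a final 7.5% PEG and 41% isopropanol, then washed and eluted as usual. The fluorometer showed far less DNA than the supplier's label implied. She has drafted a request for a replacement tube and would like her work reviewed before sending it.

Blaming the supplier would mistake a predictable cleanup loss for an underfilled tube. Although 41% isopropanol sounds generous, binding to SPRI beads falls steeply with length. That mixture captures most of a 58-mer but only about a tenth of a 37-mer, so her aptamer probably left with the supernatant.

A 37-mer needs about 48% isopropanol for half recovery and 51% for roughly four-fifths. She should repeat the cleanup at 51%, keeping PEG at 7.5%. For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). Bead suspension containing 20% PEG and 2.5 M NaCl makes up 0.375V, and pure isopropanol makes up QV/100. Her 50 µl therefore takes 163 µl of beads and 222 µl of isopropanol.

These expectations rest on one bead formulation, so she should also try 48% and 54%, measuring both input and eluate by fluorometry. Measuring the untouched stock will settle whether there is anything to raise with the supplier.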